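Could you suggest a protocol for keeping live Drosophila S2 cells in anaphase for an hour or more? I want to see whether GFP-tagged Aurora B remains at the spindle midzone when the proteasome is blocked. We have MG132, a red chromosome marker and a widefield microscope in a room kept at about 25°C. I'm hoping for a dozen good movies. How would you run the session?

Long anaphase arrests come from S2 cells that meet the drug well before their chromatids part. Adding 20 µM MG132 at onset lets them exit, probably because inhibition builds too slowly.

Start with this whole procedure. Mark many metaphase cells in drug-free medium, image one five-minute round, then add MG132 to 20 µM. Keep those entering anaphase 30–60 minutes later. Others will stick in metaphase, so mark far more than a dozen. On your first run, include a vehicle dish and plot outcome against lead time to confirm the window.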